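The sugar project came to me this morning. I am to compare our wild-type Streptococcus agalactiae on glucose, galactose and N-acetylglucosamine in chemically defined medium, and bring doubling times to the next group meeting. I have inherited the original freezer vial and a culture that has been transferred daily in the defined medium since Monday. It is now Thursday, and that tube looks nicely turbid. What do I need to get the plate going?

That tube is tempting, but I can no longer call it wild type. One to three overnights in this kind of medium can favor mutants of FabT, which represses fatty acid synthesis. I might end up presenting a mutant's doubling times.

So I will streak the vial on Todd Hewitt agar and give three colonies one night each in Todd Hewitt broth. Next morning I will refresh them to OD600 0.4, keep reference pellets, and do two washes in sugarless defined medium. The wells, including a no-sugar control, will start at 0.05. Reaching 0.8 then costs only log2(0.8/0.05) = 4 generations. I can spend the first one or two on adjustment and fit the log-linear stretch that follows, noting lag separately.

Four generations still allow some selection. I need *fabT* Sanger reads from the references and final cultures, using whole populations because a colony could miss a mixture. Double peaks would warn me, though a variant under 15–20% might not show.

Support for this comes from a single background and recipe. Sequencing the inherited tube will give me a first hint about ours.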